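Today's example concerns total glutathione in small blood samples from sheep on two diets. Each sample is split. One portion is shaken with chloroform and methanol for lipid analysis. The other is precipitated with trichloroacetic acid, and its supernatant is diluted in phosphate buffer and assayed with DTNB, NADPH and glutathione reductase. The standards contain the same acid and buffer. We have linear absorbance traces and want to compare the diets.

You may recall that solvents used to remove N-ethylmaleimide can slow reductase cycling by half or more when extract fills much of the cuvette. That is when we turn to octanol.

Now follow the tubes. The chloroform touched only the lipid portion. The glutathione portion met neither solvent nor N-ethylmaleimide, so there is nothing to extract and no solvent effect to correct. We calculate as usual: subtract the blank slope, divide by the calibration slope of the acid-matched standards, and multiply by the dilution factor. Then we compare the diets.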